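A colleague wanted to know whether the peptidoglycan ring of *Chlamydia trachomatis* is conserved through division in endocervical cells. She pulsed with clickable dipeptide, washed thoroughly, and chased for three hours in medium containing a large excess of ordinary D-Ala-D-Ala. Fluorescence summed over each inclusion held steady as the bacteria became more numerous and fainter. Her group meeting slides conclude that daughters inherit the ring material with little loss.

The conclusion assumes that the chase ended incorporation, and nothing here tests that. Chlamydiae can draw on retained probe despite excess unlabeled dipeptide. A ring that is repeatedly destroyed and rebuilt from that supply would give the same images, with a label lifetime perhaps ten times shorter than the dimming suggests.

She should add vehicle and 125 µM MP265 arms, first showing that this reversible MreB inhibitor prevents labeling during a pulse. Coverslips taken at 0, 5, 15, 30, 45 and 60 minutes, then hourly, will resolve rapid loss. Another set should leave the drug after one hour and spend 30 or 60 minutes in medium without probe. If rings fade and then light up again, a reservoir was feeding them.

Fitting background-subtracted inclusion totals under the block to A·exp(−kt) + C gives ln(2)/k, the half-life while synthesis is halted. She should exclude lysis by counterstaining and testing viability, and confirm with a second inhibitor. Her inheritance claim stands only if the label remains when incorporation has demonstrably stopped.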